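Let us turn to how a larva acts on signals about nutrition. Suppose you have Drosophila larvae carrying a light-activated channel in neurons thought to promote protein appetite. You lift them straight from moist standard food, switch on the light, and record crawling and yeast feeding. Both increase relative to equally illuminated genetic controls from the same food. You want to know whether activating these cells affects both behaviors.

Compare each behavior with its control across independent batches, and report both as effects of activation. You would need more caution had you induced the appetite with 90 minutes on 20% sucrose. That treatment also causes thirst, and you would have to see whether 15 minutes on water removed the extra speed before crediting protein hunger. These animals, however, came directly from ordinary moist food. Nothing in their preparation drew water from them, so a rehydration step is unnecessary, and the standard genetic comparison answers your question.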